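Can a working component be invisible to a working assay? Neuroscientists label scattered neurons by using a trace of one vector to switch on a fluorescent second. The trace that suffices in the hippocampus can leave infected cerebellar Purkinje cells unlit, probably because cell types differ in how many copies they need.

Biochemists locate hydrogenases in gels with a hydrogen-dependent stain. Under the thin hydrogen of an anaerobic chamber, some bands develop while an important one may not, probably because it requires more. Both assays succeed on easy targets, which lends false authority to their blanks.

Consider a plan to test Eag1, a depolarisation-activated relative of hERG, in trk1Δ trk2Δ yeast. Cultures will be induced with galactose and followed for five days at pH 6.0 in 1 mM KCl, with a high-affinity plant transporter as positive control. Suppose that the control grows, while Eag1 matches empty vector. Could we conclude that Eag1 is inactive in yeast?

The transporter corresponds to the hippocampal cell or the readily stained band. It shows that the assay runs, but not that the potassium suffices for Eag1, so "inactive" would be premature.

The specific warning comes from full-length hERG, which can rescue at around 5–10 mM but not at 1 mM, probably because yeast's negative voltage holds it mostly shut. Results with hERG are themselves mixed, and for Eag1 this is only a suspicion.

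To check, titrate Eag1 and empty vector together at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. More input is useful only up to a point here, since ample potassium bypasses the channel. Look for a reproducible growth advantage just below the concentration at which empty vector begins growing, and judge Eag1 there.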